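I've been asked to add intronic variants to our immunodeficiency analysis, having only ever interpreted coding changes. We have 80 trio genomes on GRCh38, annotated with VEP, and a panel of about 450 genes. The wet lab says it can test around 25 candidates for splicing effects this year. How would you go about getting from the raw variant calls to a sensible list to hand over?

I would filter on rarity and inheritance, run SpliceAI and a separate branchpoint search, and let phenotype fit and testability decide the final list.

Take variants across the full length of your panel genes, checking that no earlier step discarded introns. Start with genotype quality of at least 20 and depth of at least 10. Keep gnomAD frequencies below about 0.5% for recessive genes and 0.01% for dominant or X-linked genes, rescuing known pathogenic ClinVar variants. Then select de novo, homozygous, hemizygous and compound heterozygous candidates, allowing inherited dominant variants where penetrance is incomplete. Analyse coding and intronic calls together, because your best candidates will be in trans with a damaging coding allele.

Run SpliceAI with a 500 base window, since the precomputed scores cover only 50 and omit many indels. Shortlist at 0.2 and prioritise above 0.5, but accept 0.1 or lower for a convincing second allele. Pangolin provides a useful second opinion.

Damaging branchpoint variants can score zero in SpliceAI, so lowering the cutoff won't recover them all. Run BPHunter on the same input, keeping substitutions and deletions scoring at least 3. Favour hits at the branchpoint or two bases upstream, especially where the intron has only one. Also flag any new AG between branchpoint and acceptor. Many will prove harmless, but reserve a few slots for the best of both classes, regardless of SpliceAI score.

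Inspect survivors in IGV and work out the predicted consequence on the MANE transcript. Hand over about 15 first, saving the remaining slots until you see the results. For each, give the expected splice change (exon skipping or intron retention for branchpoints), product sizes and suitable tissue. Many immune genes can be tested by RT-PCR of blood cells, ideally cultured with and without an inhibitor of nonsense-mediated decay. Use fibroblasts or a minigene if the patient has been transplanted or lacks the expressing cells.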